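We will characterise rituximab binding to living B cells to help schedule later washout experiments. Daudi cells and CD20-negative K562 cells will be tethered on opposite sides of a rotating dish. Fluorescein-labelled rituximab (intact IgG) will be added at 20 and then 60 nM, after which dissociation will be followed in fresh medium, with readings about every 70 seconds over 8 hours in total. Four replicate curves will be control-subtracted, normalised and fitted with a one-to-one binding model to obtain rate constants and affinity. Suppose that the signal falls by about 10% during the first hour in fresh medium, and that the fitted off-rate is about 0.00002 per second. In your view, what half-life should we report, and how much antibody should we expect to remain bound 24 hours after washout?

The arithmetic is straightforward. An off-rate of 0.00002 per second gives a half-life of about 9.6 hours and predicts about 18% remaining at 24 hours. That prediction, however, requires every bound antibody to have the same constant chance of leaving.

This is doubtful for intact rituximab on living cells. Antibody held by one arm leaves relatively quickly, whereas antibody bridging two CD20 molecules stays much longer. The proportions depend on loading concentration and time, and they change during washout as loosely held molecules leave and freed CD20 becomes available to second arms. Dissociation should therefore slow with time, and a one-to-one fit will return a compromise rate.

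The numbers hint at this. The fitted rate predicts a 7% loss in the first hour, whereas the observed 10% corresponds to about 0.00003 per second. That small gap is not proof by itself, but it runs in the expected direction. Control subtraction and replication would not remove such a mismatch.

It matters here because the eight-hour run includes both binding steps, so 24 hours lies far beyond the observed dissociation. As an illustration, a mixture with 10% leaving at a half-life of half an hour and 90% at a half-life of 24 hours also loses about 10% in the first hour, yet retains 45% after a day.

I would inspect the residuals, compare early and late slopes, and try a two-component fit. Before scheduling washouts, measure retention directly at 24 hours under the intended loading conditions, checking bleaching and cell loss and distinguishing surface from internalised antibody.

**Report roughly 10 hours only as an apparent half-life from the one-to-one fit over the measured window. These data do not establish the amount bound at 24 hours, and it could well be substantially more than 18%.**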